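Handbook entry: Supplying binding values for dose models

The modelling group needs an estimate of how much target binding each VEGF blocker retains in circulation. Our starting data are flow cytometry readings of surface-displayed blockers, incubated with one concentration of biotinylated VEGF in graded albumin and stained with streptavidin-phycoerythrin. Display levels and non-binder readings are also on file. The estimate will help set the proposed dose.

Ordinarily one reports the blank-corrected albumin-to-buffer ratio, but this can overstate retention. Albumin may amplify binders' signals without moving the blank.

1. Repeat all albumin levels including an unrelated VEGF binder that ignores albumin, because its curve defines no competition.
2. Remove background, normalize to display and calculate both proteins' albumin-to-buffer ratios, so that their scales match.
3. Divide the blocker's ratio by the unrelated binder's ratio to discount shared amplification.
4. Cross-check with another such binder and label the estimate provisional, since this unvalidated correction assumes equal amplification.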